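A psychologist would reasonably expect more trials to give a better average. But I've been reading about tasks in which a rehearsed sequence of responses is swapped for another, and the slowing measures learning. People begin adapting almost at once, so including the later trials probably makes the disruption look smaller than it was.

My other reading was on judging antibiotics by the light that single bacteria scatter. Near the inhibitory dose, susceptible cells can show opposite spectral changes, or none, and their mean looks misleadingly like resistance.

So a strong response can be lost in company, either through dilution or through subtraction. I should keep both in mind for my next job.

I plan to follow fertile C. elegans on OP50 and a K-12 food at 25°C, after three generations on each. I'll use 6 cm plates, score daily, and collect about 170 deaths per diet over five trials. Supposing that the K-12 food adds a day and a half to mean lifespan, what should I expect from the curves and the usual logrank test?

Logrank accumulates evidence over all ages, as those averages do over trials or cells. The analogy can't say which ages respond, but for these conditions it is known: diet mostly changes mortality before about day 10 of adulthood. I expect an early gap, then convergence or crossing. Late days with equal mortality are my adapted trials, and any days favouring OP50 are my contrary cells. Logrank could easily be nonsignificant despite a gain approaching 15%.

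Before picking any worms, I'll make the early-weighted Wilcoxon test primary, using `survdiff` with `rho = 1` and trial strata. Logrank goes beside it, though its p-value sets no ceiling on the gain. I'll estimate that gain from Kaplan-Meier means, with a confidence interval, and plot daily mortality on a log scale to check that the early gap recurs across trials.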